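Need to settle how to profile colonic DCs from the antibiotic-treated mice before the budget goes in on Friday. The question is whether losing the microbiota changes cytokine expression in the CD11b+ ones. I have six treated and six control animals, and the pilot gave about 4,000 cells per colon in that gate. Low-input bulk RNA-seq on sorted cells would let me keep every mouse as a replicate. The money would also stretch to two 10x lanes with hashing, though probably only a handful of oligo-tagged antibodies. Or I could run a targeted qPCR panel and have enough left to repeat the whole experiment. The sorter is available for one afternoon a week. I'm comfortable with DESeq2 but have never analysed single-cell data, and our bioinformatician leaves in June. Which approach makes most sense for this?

I would do low-input bulk RNA-seq. It keeps six replicates per group, detects modestly expressed cytokines better than 10x, and uses an analysis you can run after June.

- Exclude CD64+ macrophages, which could dominate the cytokine signal, and add CD14 and CD26. The colonic CD103−CD11b+ gate also holds CD64−CD14+CD26− cells that appear to be macrophages and are rich in Il6, so a change in their share could look like altered DC expression. Sort the CD26+ cells, keeping the CD14+ ones, which are DCs too. Record CD103 and CD14, so you can spot a change in subset composition.
- Sort a fixed number, around 2,000 cells per mouse, directly into lysis buffer and freeze at −80°C. Check the staining and yield in a treated mouse, as both may differ.
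- Sort three treated and three control mice on each of two afternoons, staggering treatment to match its duration. Use several cages per group.
- Prepare all libraries together with a low-input kit such as SMART-Seq, aim for about 20 million reads each, and include sort day in the DESeq2 design.

Keep digestion short and everything afterwards cold, because processing itself induces cytokine transcripts.

Targeted qPCR is the better choice if you already have ten or so cytokines in mind and nothing else would matter, since an independent repeat is then worth more than breadth. It will probably need preamplification. Choose 10x only if the main question becomes which cells within the gate change, and you have secured analysis support.

For Friday, include the two antibodies, a couple of spare libraries and, if possible, a small qPCR confirmation in new mice.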